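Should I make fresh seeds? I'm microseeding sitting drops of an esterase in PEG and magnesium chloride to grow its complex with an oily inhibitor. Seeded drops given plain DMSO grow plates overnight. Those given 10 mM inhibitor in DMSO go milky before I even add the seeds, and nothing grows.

Milkiness before seeding, only with inhibitor, suggests that the compound precipitates as its DMSO is diluted. Fresh seeds won't fix that, and using less inhibitor risks poor occupancy. Switch solvents: dissolve neat compound at 10 mM in 25% Cremophor EL, 24.5% ethanol, 40% PEG 400 and 5 mM Tris-HCl pH 8.0. Add 0.2 µl per 2 µl drop, then seed. This recipe is only lightly tested, so compare it with DMSO, including no-protein and no-inhibitor drops for both, and look for bound compound in an omit map.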